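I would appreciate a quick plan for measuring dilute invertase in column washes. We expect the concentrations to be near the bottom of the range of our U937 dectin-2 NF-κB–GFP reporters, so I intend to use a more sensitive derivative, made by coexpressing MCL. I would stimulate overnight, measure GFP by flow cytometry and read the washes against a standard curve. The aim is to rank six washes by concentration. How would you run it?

Your derivative suits this job. Sensitization hurts these reporters when it comes from extra FcRγ, which brightens them but raises the baseline and nearly halves channel capacity, the information GFP carries about dose. That is why adaptor-boosted lines should be chosen by capacity. Yours uses MCL, which increases both sensitivity and capacity in U937 dectin-2 cells given invertase, so an ordinary calibration will do.

Prepare nine or ten invertase standards, including zero, with the same final amount of column buffer as the samples. Plate them in triplicate alongside two or three dilutions of each wash, using one cell suspension throughout. After 16 hours, acquire live single cells at fixed instrument settings and take each well's median GFP.

Fit a four-parameter logistic curve to the standards. Interpolate the wash dilutions that fall on its rising portion, rerun any saturated samples at greater dilution, and list those indistinguishable from the blank as below detection. Multiply by the dilution factors and rank the washes by the resulting concentrations.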